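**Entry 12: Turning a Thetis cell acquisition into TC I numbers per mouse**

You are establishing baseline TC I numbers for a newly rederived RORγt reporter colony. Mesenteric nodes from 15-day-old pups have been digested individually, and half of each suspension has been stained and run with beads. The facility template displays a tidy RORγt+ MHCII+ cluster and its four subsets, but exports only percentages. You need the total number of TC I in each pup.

**Check first.** Rebuild the gates before converting anything. The template admits only reporter-positive cells, and TC I carry so little RORγt that nearly half fall outside it in nodes of this age. The cluster looks tidy even when this happens.

**Remedy.**

1. Open a fresh hierarchy and gate singlets, live cells and CD45+ cells.
2. Dump cells staining for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, plus those bright for Siglec-F.
3. Drop CXCR6+ cells, which include lymphoid tissue inducers.
4. Draw an MHCII-high gate spanning every reporter intensity. Overlay reporter-positive TC I to place its lower edge.
5. Use a fluorescence-minus-one tube to gate NCAM1+ cells away from conventional dendritic cells. This whole population is TC I.
6. Calculate events × (beads added ÷ beads acquired) ÷ fraction stained, which is 0.5 here.

**If nearly all the final cells are reporter-positive.** A RORγt gate probably survives among the parents. With the cutoff set on a non-reporter mouse, only around five or six cells in ten should be positive.

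**If you doubt the negative cells.** Look for AIRE as supporting evidence, or sort and sequence them for a firmer answer. AIRE cannot define the population alone, because TC III also express it.

**Fixes to avoid.** Crossing to a RORγt-Cre fate mapper leaves most of the lost cells unmarked. RORγt antibody is unlikely to work on so little protein, PRDM16 is low to absent, and CD11c is uneven. Multiplying the old count by two assumes that expression never changes between animals or conditions.

**What to record.** Save each pup's total and both reporter fractions. The old template still serves for TC II–IV, and for comparisons with published figures if its output is named RORγt+ TC I. The size of the shortfall is known for just one reporter, age and location, so confirm cell identity before extending this gate to other ages, other organs or inflamed mice.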